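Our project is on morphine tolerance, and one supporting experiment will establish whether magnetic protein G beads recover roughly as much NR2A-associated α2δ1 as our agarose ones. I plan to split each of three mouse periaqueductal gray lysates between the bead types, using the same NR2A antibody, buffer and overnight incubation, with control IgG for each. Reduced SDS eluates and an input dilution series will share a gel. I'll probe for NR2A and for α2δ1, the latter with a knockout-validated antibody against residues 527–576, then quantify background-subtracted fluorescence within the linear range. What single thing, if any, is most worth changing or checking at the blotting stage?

The comparison requires the α2δ1 signal to be detectable after reduction and to reflect protein recovered through NR2A. Reduction separates the disulfide-linked α2 and δ chains, so an antibody against δ would lose its high-molecular-weight band. Residues 527–576, however, lie within α2, which should run at about 140 to 150 kDa in both eluates and inputs. Reduction therefore preserves the readout.

The strongest remaining route to a false result is something else appearing at that position, because knockout validation in lysate says nothing about material introduced by immunoprecipitation. Incompletely reduced IgG runs near 150 kDa, and if one bead type released more antibody, the secondary could report this as extra α2. In properly reduced eluates, though, the antibody chains run near 50 and 25 kDa, and any surviving intact IgG should also appear in the control lane for that bead. Those same controls would reveal α2δ1 sticking differently to agarose and magnetic surfaces.

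NR2A could also contribute signal if both primaries were detected by the same secondary, but it runs at about 170 to 180 kDa, which an ordinary gel suited to large proteins separates from reduced α2. Incomplete transfer should affect a given protein similarly in both sets of eluates because they share a gel, and the input dilution series addresses saturation. Splitting each lysate removes differences between animals from the comparison, while the NR2A signal distinguishes poorer receptor capture from loss of its partner. Three pairs would not establish close equivalence, but they suit a rough comparison of recovery.

The design leaves little risk of a blotting artefact being mistaken for a difference between beads. Nothing at this stage needs changing, and the experiment can go ahead as planned.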